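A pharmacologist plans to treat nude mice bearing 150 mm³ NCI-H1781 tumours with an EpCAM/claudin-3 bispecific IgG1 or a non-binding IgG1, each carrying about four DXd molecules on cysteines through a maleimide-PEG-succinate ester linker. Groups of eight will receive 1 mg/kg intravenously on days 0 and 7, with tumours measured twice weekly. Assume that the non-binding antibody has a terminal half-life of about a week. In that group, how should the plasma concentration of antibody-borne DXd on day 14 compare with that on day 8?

Antibody clearance alone would leave about 55% of the day 8 concentration on day 14, since six days pass without another dose. That applies to DXd only if it stays attached.

Your linker holds DXd through an ester, and mouse plasma is far from inert towards esters. Unlike human plasma, it contains abundant carboxylesterase, Ces1c, which nude mice retain. The PEG spacer improves solubility but also probably holds the bond away from the antibody's shelter, and chemical hydrolysis adds further loss. A cleavage half-life as long as six days would already halve the expected result, and an exposed ester could well last a day or less. As rough illustrations, a two-day half-life leaves 7% of the day 8 value, and a one-day half-life leaves 1%.

The cysteine-maleimide bond can also reverse and transfer linker and drug to albumin. That might remove some tens of percent over a week, probably secondary to ester cleavage. The esterase also keeps working in collected plasma, so handling can exaggerate the loss.

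I would expect antibody-borne DXd on day 14 to be far below half its day 8 level, probably a few percent or less and possibly unquantifiable at this dose, while largely bare antibody persists at about 55%. Both groups would be exposed to systemically released DXd. Before dosing, incubate the conjugate in mouse plasma at 37 °C with and without an esterase inhibitor and follow its drug-to-antibody ratio. Collect study samples cold with inhibitor, and measure conjugated DXd separately from total IgG. If loss is rapid, switch to a more stable linker such as GGFG.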